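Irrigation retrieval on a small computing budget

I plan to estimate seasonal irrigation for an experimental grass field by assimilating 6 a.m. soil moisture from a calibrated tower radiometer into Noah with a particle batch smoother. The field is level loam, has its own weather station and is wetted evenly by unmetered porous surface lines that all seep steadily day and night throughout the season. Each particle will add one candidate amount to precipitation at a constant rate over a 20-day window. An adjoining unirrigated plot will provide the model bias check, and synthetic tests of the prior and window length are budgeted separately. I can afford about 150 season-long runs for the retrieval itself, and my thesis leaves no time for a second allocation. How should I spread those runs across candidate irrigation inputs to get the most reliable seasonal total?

Because your lines seep steadily all season, you are essentially estimating one number, the daily application rate. Particle smoothers become expensive when they must explore many unknowns at once, but 150 runs is generous for one.

The usual worry with adding irrigation at a constant rate is timing. If water really arrives in pulses, a 6 a.m. observation depends on how recently the last pulse fell, and the smoother can mistake a difference in schedule for a difference in amount, though results on this effect differ between groups. Your field receives water day and night, just as your particles do, so runs spent on alternative schedules would buy nothing. Even wetting and level ground likewise remove most concern about an unrepresentative footprint or water running sideways, and the weather station limits the risk of counting missed rain as irrigation. Model bias could still shift the answer, but you already have the adjoining plot to check that.

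Soil moisture also carries over between windows, which could mislead you if particles entered a window with unrealistic watering histories. Holding each run at its own rate all season handles this naturally, since the run nearest the true rate also has nearly the right history. As for resolution, a range of 0 to 10 mm per day would give steps of about 0.07 mm per day, or 10 mm over a 150-day season. I would expect errors in Noah's drainage and evapotranspiration to matter more than that spacing. Random draws would only leave gaps and clusters.

So go ahead with the constant-rate design. Space the 150 rates evenly from zero to the upper limit of the prior you settle on in the synthetic tests, and keep each fixed for the whole season. Weight the runs within each 20-day window, then add the weighted mean amounts to get the seasonal total. I am confident that a more elaborate allocation would gain you little on this field.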